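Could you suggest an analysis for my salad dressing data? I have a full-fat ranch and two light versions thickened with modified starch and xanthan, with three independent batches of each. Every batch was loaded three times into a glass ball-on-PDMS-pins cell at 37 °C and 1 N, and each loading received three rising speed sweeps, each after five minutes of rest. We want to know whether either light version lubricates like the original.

The usual plan is to discard sweep 1 as running-in and average the others, but that could manufacture a match. Shear and warmth alter dressing, and friction can fall further between sweeps in thickened light recipes. A clear full-fat advantage may nearly vanish by sweep 2. Averaging all three dilutes it too.

Keep sweep 1, and average only sweeps with the same number. At each speed, calculate mean μ_k = Σ_j μ_jk/N for sweep k across N fresh loadings, with its standard deviation. Judge recipe differences against the variation among batches.

Draw three panels, one per sweep, showing all dressings against log speed. The first compares nearly intact dressings, and the others compare increasingly worked ones. Include the low-speed friction peak, where the gap may be largest. There, calculate (μ₁ − μ₃)/μ₁ for each loading and compare recipes.

Finally, see whether high initial friction returns when you reload the same cleaned pins. If so, permanent wear cannot explain the drop. Report any match together with the sweep in which it holds.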